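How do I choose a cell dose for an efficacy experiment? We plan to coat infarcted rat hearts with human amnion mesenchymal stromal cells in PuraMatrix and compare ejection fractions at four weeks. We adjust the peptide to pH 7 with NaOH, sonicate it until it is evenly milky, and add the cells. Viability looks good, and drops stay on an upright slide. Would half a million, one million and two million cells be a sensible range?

The milky appearance after base and sonication is the warning sign. That material can stick to glass yet almost vanish from a beating heart within an hour, so every dose could look ineffective. Simply dropping the sonication will not help, because neutralized, clumped peptide increases cell death.

Leave out the NaOH, which probably lets the coat finish assembling in place. Thin 2.5% stock by sonication and combine 32 µL with 8 µL of 50% sucrose. With the heart exposed, gently mix in the cells in 40 µL Hanks' balanced salt solution and apply dropwise. This gives 1.0% peptide, the top of the 0.8–1.0% working range. Amnion stromal cells tolerate the resulting pH of 4–5 for an hour.

About one million cells is the usual load, so your range is a reasonable pilot, but validate each dose. Compare dead-cell staining against saline at 10 and 60 minutes, repeat your slide test, and confirm that labeled cells remain after an hour in the closed chest. Only then can ejection fraction tell you about dose.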